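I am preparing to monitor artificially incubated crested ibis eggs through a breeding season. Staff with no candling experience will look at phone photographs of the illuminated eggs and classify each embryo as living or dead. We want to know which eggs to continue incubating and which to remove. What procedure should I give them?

Above all, have them judge how sharp the air-cell boundary looks from the blunt end, and read that against age. A clean line is strong evidence of life. It normally emerges over Days 7–12, so a hazy line points toward death or infertility only after that period.

The familiar poultry check for vessels and blood rings misses this evidence. Ibis vessels are visible around Days 13–20 and then recede. They help establish fertility but add no clear information on viability beyond the other features, although that estimate is imprecise.

Candle each day in the dark with a heat-free lamp, and photograph both ends in under 3 minutes. On Days 6–24, have staff use reference images to record the boundary, the vessels and the sharp-end shadow, which favors life when uniformly dark and distinctly edged. End routine candling after Day 25.

Beginners misjudge about one case in five or six. Return every suspected death to the incubator, and recandle it for arrested growth, shifting shadows and fluid entering the air cell on tilting before you authorise removal.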